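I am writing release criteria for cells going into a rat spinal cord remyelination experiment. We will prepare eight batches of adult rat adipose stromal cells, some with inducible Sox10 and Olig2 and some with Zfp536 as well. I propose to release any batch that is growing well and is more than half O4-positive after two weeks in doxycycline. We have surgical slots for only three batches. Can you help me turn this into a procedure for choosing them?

Change the release test before booking surgery. In these cells, Sox10 alone produces both growth and O4 staining, yet the cells remain flat, unbranched and vacuolated. Sox10 with Olig2 also gives O4, with only occasional branched cells positive for myelin-associated glycoprotein (MAG). Your criteria could therefore release largely unconverted batches.

1. Seed test wells from each batch at equal density. Alongside them, grow vector-only and Sox10-only wells from the same starting preparation. The Sox10-only wells show how much staining you get without full conversion.
2. Use Neurobasal plus B27 with 1 μg/ml doxycycline, 20 ng/ml EGF, 20 ng/ml bFGF, 10 ng/ml PDGF-AA and 10 ng/ml d-biotin.
3. Wait at least three to four weeks. Even three-factor cultures have only a few isolated branched cells then, so schedule release for six weeks, when colonies are prominent.
4. Stain for MAG, O4 and nuclei. Over equal areas, count cells that are small, branched and MAG-positive. Require a clear excess over both controls, and base release on this count with O4 as support.
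5. For further support, measure Mbp and Mog by qPCR. Compare levels with the controls, because the starting cells express a little of each. Do not release on detection of CNPase, which is there from the start, or endogenous Olig2, which Sox10 alone induces.
6. Test the leading batches for axon ensheathment in doxycycline. MAG probably reflects conversion, but strong transgene activity is another possible explanation, and a functional test is worthwhile before using animals.
7. Maintain induction during preparation and plan for doxycycline delivery to the recipients. Even three-factor cultures lose their phenotype when it is withdrawn.

Move the surgeries to follow these tests, and give the slots to the three qualifying batches with the highest branched, MAG-positive counts that also ensheathe axons.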